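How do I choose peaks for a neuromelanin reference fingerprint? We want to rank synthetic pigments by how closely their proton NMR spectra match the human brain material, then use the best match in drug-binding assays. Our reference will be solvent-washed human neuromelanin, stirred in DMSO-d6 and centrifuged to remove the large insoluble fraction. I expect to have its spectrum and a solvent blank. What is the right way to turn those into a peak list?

Get two more spectra first. Washed neuromelanin can still shed compounds into its first extract that vanish from later ones. Blank subtraction leaves them in, so your ranking could reward a match to something that simply leaches out.

Extract the same reference pellet three times in fresh DMSO-d6, record each extract identically, and go further if relative intensities are still shifting. Disappearance establishes only separability, leaving origin open, and survival does not establish covalent bonding. List the removable peaks separately, and score your candidates against the persistent ones, treating these as a fingerprint of the soluble portion only.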